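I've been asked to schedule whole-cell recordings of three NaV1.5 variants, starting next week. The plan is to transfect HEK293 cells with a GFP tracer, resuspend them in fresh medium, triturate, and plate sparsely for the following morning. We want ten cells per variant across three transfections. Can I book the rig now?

Cells will be pulled apart and moved to new fluid shortly before testing, and a reaction to such handling can masquerade as poor performance. To upset my schedule, though, it needs a line that tolerates those steps badly.

BeHAPe is such a line. Fresh medium and shear make it bleb and resist sealing, so it needs conditioned medium begun over a week ahead, Versene lifting, a 10 µm mesh and roughly half-hour bath sessions.

But these are HEK293 cells, for which fresh medium and trituration are the established routine. There's no conditioning period to add. I'll book next week using our normal yield, prepare the cells as planned, and spread all three variants across each transfection.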